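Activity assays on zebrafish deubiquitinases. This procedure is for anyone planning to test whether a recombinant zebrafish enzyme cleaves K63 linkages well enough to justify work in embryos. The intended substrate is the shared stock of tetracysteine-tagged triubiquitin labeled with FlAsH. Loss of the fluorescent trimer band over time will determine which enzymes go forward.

1. Validate the substrate before increasing any enzyme's concentration. FlAsH labeling hinders K63 triubiquitin cleavage by the USP54 catalytic domain, making it look weaker than it is. A fish enzyme could be underrated in the same way, and fluorescence alone would not reveal it.

2. Digest labeled, tag-only and native trimers in parallel, with identical buffer and concentrations. This makes the substrate the only variable. The USP54 conditions, 3 µM chains and 300 nM enzyme, are a reasonable first try.

3. Sample at several times and stain with Coomassie. Two of the substrates have no dye, and a late endpoint can conceal different rates.

4. Retain FlAsH when all three disappear at about the same pace, since the label then represents native cleavage adequately.

5. If FlAsH chains are slower, use TAMRA–maleimide attached to a single C-terminal cysteine on the proximal ubiquitin, removing spare dye by dialysis and size exclusion. USP53 and USP54 both cut this substrate. Repeat steps 2 and 3 to learn whether it suits yours.

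6. Choose enzymes for embryo work using only substrates that have passed with those enzymes.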